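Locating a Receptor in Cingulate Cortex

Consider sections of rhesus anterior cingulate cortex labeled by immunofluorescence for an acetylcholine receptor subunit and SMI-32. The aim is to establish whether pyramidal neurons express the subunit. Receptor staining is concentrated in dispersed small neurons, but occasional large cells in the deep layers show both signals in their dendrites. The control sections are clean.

These cells should not yet be called even putatively pyramidal. SMI-32 also labels some large multipolar neurons, probably interneurons, which could explain every double-labeled cell despite clean controls. Evidence about them remains limited, so test each new target. Trace the dendrites through confocal stacks, requiring a pyramidal soma and a dominant apical dendrite pointing toward the pia. Then pair the same receptor stain with neurogranin in neighboring sections, where true pyramidal expression should reappear. Report the type as undetermined until both checks are done, and write "pyramidal" only if both support it.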